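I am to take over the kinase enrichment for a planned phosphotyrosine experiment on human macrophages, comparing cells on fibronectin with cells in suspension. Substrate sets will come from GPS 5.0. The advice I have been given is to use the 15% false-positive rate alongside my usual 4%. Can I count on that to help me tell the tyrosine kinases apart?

I can count on getting more distinct substrate sets at 15%. In GPS 5.0, tightening to 4% makes human tyrosine kinases overlap more, even distant relatives, so my usual run could hand one kinase a signal common to several. However, 15% lets in more false positives, and it has not been shown to pick the responsible kinase any better. I won't let it overrule the strict run. I'll do both, compare the sites behind each hit, and name every kinase that shares those sites as a candidate for the adhesion response.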